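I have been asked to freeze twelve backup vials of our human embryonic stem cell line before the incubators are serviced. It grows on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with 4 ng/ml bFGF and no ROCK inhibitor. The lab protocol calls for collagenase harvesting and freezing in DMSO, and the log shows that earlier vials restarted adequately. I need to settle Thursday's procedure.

Is there any reason to change the harvest? I would have one if these cells were adapted to inactivated human mesenchymal feeders without added bFGF. In that system, Accutase single cells can give more colonies per frozen well than collagenase clumps, even without ROCK inhibitor, plausibly because a well supplies so many more cells than clumps. Added bFGF also suppresses single-cell recovery there.

But our feeders are mouse fibroblasts. On these, the cells need bFGF to stay undifferentiated, and I have no grounds to expect unprotected single cells to recover well. The usual protocol is the right one.

On Thursday I will remove differentiated patches, lift the colonies with collagenase and pipette as little as possible so that the clumps stay intact. I will freeze them by our standard DMSO procedure and transfer them to liquid nitrogen storage. Before the service, I will thaw one vial onto fresh mouse feeders with the usual 4 ng/ml bFGF, confirm that undifferentiated colonies return, and arrange our routine marker and karyotype checks.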